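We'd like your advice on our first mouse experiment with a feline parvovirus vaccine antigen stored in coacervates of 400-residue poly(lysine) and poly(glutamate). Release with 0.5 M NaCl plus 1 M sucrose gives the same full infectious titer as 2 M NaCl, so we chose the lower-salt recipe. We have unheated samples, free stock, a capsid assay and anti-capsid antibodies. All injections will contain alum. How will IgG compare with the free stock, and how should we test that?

Expect less IgG from the coacervate material, even unheated. Full infectivity does not imply an equal antibody response, and you should not count on polylysine as an extra adjuvant. The polypeptides enter the syringe with the virus and are likely to interfere. They may cover dominant epitopes while leaving receptor sites usable, or compete for alum. Salt and sucrose may also affect the alum. These explanations are unproven, so work through the following steps.

1. Examine the released material under a microscope at injection concentration. Your recipe can restore titer while leaving droplets. If you find any, assay antigen in both phases, since they need not contain virus.

2. Compare antibody binding to released and free antigen in solution at equal capsid concentration. A drop suggests masking.

3. Pellet the alum from each final formulation and calculate adsorbed fraction = 1 − (supernatant antigen / total antigen). Run an alum-free blank, because droplets sediment too. Poorer adsorption with polypeptides present suggests competition.

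4. Before optimizing storage, run an unheated pilot with matched antigen and alum doses. Use free antigen in buffer, free antigen in release solution, that mixture plus polypeptides, and coacervate-derived antigen. Neighboring groups estimate the effects of vehicle, polypeptides and encapsulation. Add a polypeptide-only control. If possible, repeat without alum, where a continuing deficit would argue against alum interference as the sole cause.

5. Titrate each serum against native antigen. Report the coacervate group's geometric mean titer divided by the free group's, with a confidence interval. Choose an acceptable margin beforehand, and claim preservation only if the lower bound exceeds it.

If IgG falls short, try removing the polypeptides before adding alum, or use shorter or charge-patterned chains that dissociate more readily. These fixes are untested, so confirm them by immunization.

The evidence behind my prediction is narrow. Take the effect size from your pilot, and do not infer lost protection or assume the same outcome with other adjuvants or intact coacervate depots.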